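A treatment that exceeds what a preparation can bear ends up measuring damage.

Brain vessel cells made from stem cells and grown without serum offer one example. Inflammatory cytokines, at doses routine for other vessel cultures, leave holes in the layer, so an intended study of activation records cell loss. Nobody knows why they are so sensitive.

Likewise, silencing inhibitory neurons too strongly with light can leave mouse cortex lastingly unstable, possibly concealing their normal role in hearing. In both cases the assay goes on returning numbers after the living system behind it has failed.

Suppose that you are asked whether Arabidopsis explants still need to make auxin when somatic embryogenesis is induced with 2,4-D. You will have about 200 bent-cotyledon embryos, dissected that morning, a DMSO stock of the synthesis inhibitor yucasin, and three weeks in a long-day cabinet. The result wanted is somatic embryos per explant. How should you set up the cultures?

This assay also yields a number whether or not the tissue tolerates treatment, so injury can pass for inhibition. Yucasin takes the place of cytokines or light, and the explant that of the cell layer or circuit. Dead explants would make a partial requirement appear total.

Those cases call for a gentler dose, but here the starting day also matters. Embryos plated on yucasin directly after dissection can all die. This rests on practical observation, with no mechanism established.

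1. Culture all embryos for one day on solid B5 with 2% sucrose and 4.5 µM 2,4-D, without yucasin.
2. Transfer them to the same medium with 50, 100 or 150 µM yucasin, and controls to matched 0.1% DMSO.
3. Record survival and growth throughout.
4. On day 14, move them to half-strength MS with 1% sucrose and no 2,4-D.
5. Count a week later, accepting zeros only where survival is confirmed.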